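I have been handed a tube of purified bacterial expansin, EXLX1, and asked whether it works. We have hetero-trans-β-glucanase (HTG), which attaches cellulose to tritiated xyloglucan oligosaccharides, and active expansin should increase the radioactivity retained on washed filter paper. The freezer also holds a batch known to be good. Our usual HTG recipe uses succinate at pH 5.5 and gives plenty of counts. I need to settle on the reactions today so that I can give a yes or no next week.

The pH in that recipe catches my eye. It is HTG's optimum, but expansin's stimulation is insignificant there, so I could condemn a perfectly good tube. The boost should be strongest at pH 4.5 and moderate at 6 and 6.8. Nobody knows why it dips, and the evidence is thin, so I will check for myself.

I will run the good batch against buffer in triplicate at all four values, checking pH in complete mock mixtures because phosphate from the protein stock shifts it. After subtracting inactive-HTG blanks, I will calculate R = counts with expansin / counts with buffer. The largest reproducible R with counts well above background decides my pH. Only then will I test the unknown tube, with the good batch beside it.

Every reaction also needs bovine serum albumin (BSA) at 0.33 mg/ml. It seems to keep HTG from becoming immobilised on cellulose, and without it any protein might look helpful. I will say yes if the boost rises with dose, survives extra BSA and requires HTG.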